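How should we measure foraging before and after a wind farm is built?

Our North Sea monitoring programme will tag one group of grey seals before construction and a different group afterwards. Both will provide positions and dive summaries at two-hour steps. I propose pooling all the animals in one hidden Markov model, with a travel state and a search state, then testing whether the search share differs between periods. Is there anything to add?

Run the before-and-after test on a second pooled model as well, one containing focused search, broad search and transit. With only one search state, some slow, winding grey seal movement is scored as travel. Allowing two lifts labelled search by roughly a tenth overall, but individuals gain anywhere from next to nothing to about a quarter. You have different seals in each period, so you can't count on that cancelling out.

Give both models identical data and identical fixed non-diving and unknown intervals. In momentuHMM, use gamma step lengths and zero-mean wrapped Cauchy turning angles, take the best of 25 random starts, and decode with Viterbi. Add focused and broad search together for each seal, recalculate the period difference, and plot the intervals whose labels change. Present search as putative foraging, since positions don't show feeding.

If both models give the same verdict, your original will do. If they disagree, let the plots decide. Submit both budgets when the reassigned track doesn't resemble search. When it is slow and winding, use three states and report the change in each search state.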